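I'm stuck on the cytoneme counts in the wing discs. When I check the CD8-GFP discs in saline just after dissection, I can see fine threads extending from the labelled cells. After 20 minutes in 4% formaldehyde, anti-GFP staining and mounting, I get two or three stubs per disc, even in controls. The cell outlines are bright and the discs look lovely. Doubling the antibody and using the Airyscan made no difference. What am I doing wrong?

Your fixation is almost certainly destroying them. Cytonemes survive formaldehyde and washing poorly, so more antibody or resolution won't recover them.

Count them live using the GFP. Dissect gently into Schneider's medium and mount in a hanging drop or with spacers, with the labelled side nearest the coverslip. Take 0.5 µm stacks at low laser power within about 20 minutes, and report number per length of labelled border.

If you need staining, try 4% formaldehyde with 0.1 to 0.5% glutaraldehyde, quench its autofluorescence with fresh sodium borohydride, and minimise detergent and rocking. Expect some loss even then.

To confirm the culprit, image one disc live, after fixation and after mounting. If the threads only vanish at the last step, the coverslip is squashing them and you need spacers.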